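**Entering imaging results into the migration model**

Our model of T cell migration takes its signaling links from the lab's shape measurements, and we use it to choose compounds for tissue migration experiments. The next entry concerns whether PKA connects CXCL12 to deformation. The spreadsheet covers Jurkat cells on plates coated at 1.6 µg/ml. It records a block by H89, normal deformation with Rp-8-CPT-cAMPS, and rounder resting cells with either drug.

A quick entry would delete the PKA link, and every later compound ranking could inherit a false negative. The Rp compound may simply have lost its competition with cAMP during stimulation.

1. Mark the link as undecided, because activity confined to resting cells fits an outcompeted antagonist.

2. Repeat on 0.4 µg/ml coating without changing the drug concentration. This is the key step, because a fourfold weaker stimulus can restore inhibition. Vehicle controls must still deform clearly.

3. Enter changes from each treatment's unstimulated value, since the drugs shift the starting shape.

4. Record cAMP and PKA biosensors before assigning signs to links. A Gi annotation can mislead: in CEM cells, CXCL12 produces an early cAMP increase that depends partly on calcium. Other lines need their own check.

5. Compare Ht31 with its inactive peptide at full stimulation, because it disrupts PKA anchoring regardless of cAMP.

6. Keep the link if activation precedes deformation and steps 2 and 5 both show inhibition, recording both doses. Consider other H89 targets if deformation survives verified PKA suppression, since competition cannot explain that.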